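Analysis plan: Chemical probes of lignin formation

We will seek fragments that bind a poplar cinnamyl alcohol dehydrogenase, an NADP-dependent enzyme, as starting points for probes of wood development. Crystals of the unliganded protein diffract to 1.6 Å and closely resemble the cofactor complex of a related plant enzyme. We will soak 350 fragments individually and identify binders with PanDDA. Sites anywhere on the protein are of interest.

The usual choice would be unliganded crystals, which keep every pocket open, but loops lacking their cofactor may vary between crystals and flood PanDDA with false events, even at this resolution. Because we do not need the cofactor pocket, we will co-crystallize with saturating NADP. Free cofactor in the drop, L, will exceed 19 times Kd, putting the estimated occupancy, L/(L + Kd), above 95%. The benefit is untested for this enzyme, so library soaks will begin only after about 40 solvent-only crystals show ordered loops without recurring events.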